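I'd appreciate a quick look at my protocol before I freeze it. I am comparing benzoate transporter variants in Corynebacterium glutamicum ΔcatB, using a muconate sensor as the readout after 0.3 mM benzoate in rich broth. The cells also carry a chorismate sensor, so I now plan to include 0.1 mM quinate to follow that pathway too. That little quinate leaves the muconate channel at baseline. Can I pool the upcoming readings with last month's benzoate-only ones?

Keep them separate. Quinate cannot become muconate in your strain, yet even that dose should make benzoate-fed cells brighter, which could pass for better transport. Your quinate-only control cannot reveal this.

Run unfed, benzoate-only, quinate-only and doubly fed cultures in biological replicate. Divide the fluorescence that benzoate adds with quinate by what it adds without: (F_both − F_quinate)/(F_benzoate − F_unfed). A ratio consistently above 1 confirms amplification.

If you need independent channels, delete qsuB, which routes quinate carbon into protocatechuate. Then confirm a ratio near 1, recalibrate both sensors and remeasure your variants.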